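One yeast assay measures DNA repair by dividing colonies from a cut plasmid by colonies from an intact one. In mutants short of nuclear Pif1 helicase, an intact plasmid carrying telomere repeats can yield few or no colonies, probably because the repeats hinder its establishment or upkeep. Repair then looks too good, or cannot be calculated.

Any control that responds to the factor being tested writes its own response into the ratio.

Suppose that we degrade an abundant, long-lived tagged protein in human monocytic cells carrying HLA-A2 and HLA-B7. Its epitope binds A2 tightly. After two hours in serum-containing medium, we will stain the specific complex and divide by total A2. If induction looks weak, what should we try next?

Examine the denominator first, because it also depends on the process being altered.

| Role | Yeast | Human cells |
|---|---|---|
| Signal | Cut-plasmid colonies | Specific complex |
| Reference | Intact-plasmid colonies | Total A2 |
| Disturbance | Pif1 deficiency | Extra peptides |
| Error | Repair overstated | Induction understated |

The reversed direction comes from class I biology. Peptides probably limit how many molecules reach the surface, so destroying one plentiful protein can enlarge the presenting allotype's total. Evidence is confined to a mouse macrophage line, making this a suspicion for A2.

Before changing the degrader, drop the division. Subtract the staining of antigen-free cells from the specific signal, and report total A2 separately. Then measure A2 and B7 with allotype-specific antibodies, confirming that B7 does not bind the epitope. Compare degrader with vehicle in both expressing and parental cells. If extra peptide is responsible, only A2 should rise, and only in cells with the antigen.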